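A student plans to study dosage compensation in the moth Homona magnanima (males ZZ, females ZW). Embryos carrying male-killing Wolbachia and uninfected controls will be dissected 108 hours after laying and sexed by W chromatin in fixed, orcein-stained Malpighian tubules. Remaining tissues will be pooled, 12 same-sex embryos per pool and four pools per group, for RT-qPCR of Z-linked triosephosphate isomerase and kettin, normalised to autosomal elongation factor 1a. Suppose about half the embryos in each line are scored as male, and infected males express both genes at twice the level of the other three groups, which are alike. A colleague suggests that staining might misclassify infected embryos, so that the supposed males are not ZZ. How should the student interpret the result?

Let's follow the material. Fixative and acidic orcein can damage RNA, but they touch only the tubules, and we extract from the remaining tissue. Dissection is shared by all groups, and pooling simply averages whichever embryos we put together, so neither should selectively double two transcripts.

Staining matters because we score males by an absence. Poor fixation, weak staining or deteriorating nuclei could hide a W body and put a female in a male pool. But frequent misses would produce excess apparent males, and we see about half in both lines. Infected females also express these genes at the ordinary level, so including them would pull the male value down. If three of twelve embryos were female, a true doubling would read as roughly 1.75-fold. To create our result, ZW embryos would have to both lose their visible W body and double their Z expression, while the real males went missing. That is far-fetched.

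We should therefore read the result as evidence of failed dosage compensation in infected males. Uninfected ZZ males match ZW females, showing compensation, while infected males show the doubling expected from two unrestrained Z copies. That conclusion applies to these two genes and is consistent with a chromosome-wide failure.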